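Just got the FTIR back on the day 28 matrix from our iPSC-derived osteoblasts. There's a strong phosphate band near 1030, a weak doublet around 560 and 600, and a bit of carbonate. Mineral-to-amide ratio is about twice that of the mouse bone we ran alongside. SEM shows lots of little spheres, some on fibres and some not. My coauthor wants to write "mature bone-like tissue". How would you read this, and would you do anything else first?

I'd read this as a matrix containing poorly crystalline, carbonated apatite, probably with some precipitation outside the collagen. It doesn't yet support "mature bone-like tissue". The 560 and 600 doublet favours apatite over purely amorphous mineral, but apatite precipitated from medium can give much the same spectrum.

Twice the mineral-to-amide ratio of bone more likely means excess mineral on too little matrix than greater maturity. The spheres fit that, especially those off the fibres. They could include cell-derived mineral, but SEM can't establish their origin. The usual culprit is 10 mM beta-glycerophosphate, which alkaline phosphatase can turn into far more free phosphate than the cells need.

First, I'd revisit the spectra. Confirm that both samples were prepared and baselined alike, since water inflates amide I and ATR overweights surface deposits. Then compare the splitting factor and carbonate-to-phosphate ratio with your mouse bone, using the carbonate band near 870, across at least three differentiations.

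For a cheap screen, wash spare wells in Tris-buffered saline, extract in 1 M HCl for 48 hours at 37 °C, and assay calcium and phosphate colorimetrically. A molar ratio well below bone's, about 1.63, suggests precipitation that FTIR can miss. It also counts protein-bound ions and may not be reliable in every system, so run your mouse bone alongside.

The most informative new experiment is TEM with electron diffraction. Bone-like mineral forms thin platelets within and along banded collagen fibrils, with the crystal c-axis following the fibril. Include unstained sections, because aqueous stains can dissolve mineral. If TEM isn't available, picrosirius red under polarised light beside von Kossa on adjacent sections will show whether mineral follows organised collagen. Osteocalcin, DMP1 and sclerostin staining would address cell maturity.

If the mineral is mostly off the collagen, repeat with 2 to 3 mM beta-glycerophosphate and fresh ascorbate at 50 µg/mL, letting matrix build for a week or two before adding the phosphate source. About 3 mM sodium phosphate at pH 7.4 is an alternative that avoids variable enzymatic release, but titrate it for your cells. Include non-osteogenic cells and cell-free collagen, both with added alkaline phosphatase, to see what chemistry alone produces.

If you need to submit now, I'd offer your coauthor "a mineralised extracellular matrix containing poorly crystalline carbonated apatite". Aligned intrafibrillar mineral would justify "bone-like", while "mature tissue" would also need evidence such as lamellar organisation and embedded osteocytes.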